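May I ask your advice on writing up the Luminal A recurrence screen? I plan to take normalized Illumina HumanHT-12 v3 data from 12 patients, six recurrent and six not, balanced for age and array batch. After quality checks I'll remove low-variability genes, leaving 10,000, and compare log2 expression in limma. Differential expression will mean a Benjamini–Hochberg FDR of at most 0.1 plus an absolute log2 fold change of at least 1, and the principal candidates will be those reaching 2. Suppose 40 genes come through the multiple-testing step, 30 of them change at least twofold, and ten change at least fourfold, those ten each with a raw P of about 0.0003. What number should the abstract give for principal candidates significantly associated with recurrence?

Give ten, but only with "at an FDR of 0.1" attached, because at the conventional 0.05 the number would be zero.

It's tempting to assume that the fourfold genes are also the most statistically secure, so let me check whether they depend on the lenient cutoff. Benjamini–Hochberg compares each P value with its rank times the FDR, divided by the number of tests. With 10,000 genes and an FDR of 0.1, the threshold at rank 40 is 0.0004, so your ten at 0.0003 get through. At 0.05, they would need a passing list of at least 60 genes. Only 40 pass even at 0.1, so that can't happen. Their adjusted P values must lie between roughly 0.075 and 0.1.

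The large fold changes don't rescue them. With six patients per group, a variable gene can show a fourfold difference on fairly modest evidence, and filtering on fold change doesn't guarantee that subset a lower false discovery rate.

A prespecified FDR of 0.1 is reasonable for a screen, so keep it. However, many readers would take an unqualified "significantly associated" to mean 0.05. I'd write, "Ten candidate genes differed at least fourfold at the prespecified FDR of 0.1; none of these met an FDR of 0.05." List their adjusted P values in the results, and present them as exploratory until they're tested in independent patients.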